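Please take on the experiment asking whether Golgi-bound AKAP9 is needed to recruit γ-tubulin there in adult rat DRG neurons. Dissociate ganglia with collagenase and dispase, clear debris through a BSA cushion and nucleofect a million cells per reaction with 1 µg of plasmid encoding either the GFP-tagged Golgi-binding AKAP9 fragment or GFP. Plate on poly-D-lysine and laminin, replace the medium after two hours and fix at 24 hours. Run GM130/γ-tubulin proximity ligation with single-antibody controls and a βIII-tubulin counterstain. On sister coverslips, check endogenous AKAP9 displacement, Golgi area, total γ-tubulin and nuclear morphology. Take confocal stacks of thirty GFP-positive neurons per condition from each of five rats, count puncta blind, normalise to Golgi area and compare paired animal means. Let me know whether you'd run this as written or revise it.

These neurons lose their axons, undergo digestion and electroporation, and then spend a day attaching and starting to regrow. Their Golgi may disperse and reassemble during that period, so the result will describe injured, regenerating adult neurons. That is a reasonable setting for studying recruitment, and both groups share the same history. The early medium change limits exposure to debris, while Golgi area and nuclear morphology should reveal extra damage from the fragment.

Timing could matter because the fragment needs several hours to accumulate and must then compete with AKAP9 already in place. However, competition does not require the existing protein to be degraded, and the sister coverslips test displacement directly at the time of measurement. Selecting GFP-positive, βIII-tubulin-positive cells also prevents untransfected neurons and glia from diluting the effect.

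Fewer puncta could reflect a smaller Golgi or less γ-tubulin overall, but both are measured, and counts are normalised to Golgi area. Cytosolic γ-tubulin will give some chance proximity signal, which would tend to shrink a real difference. Single-antibody controls cover reagent background, and counting within the cell body does not depend on the centrosome still being an active nucleation site.

The most specific concern is that the fragment docks on GM130, one of the two proteins being detected, and might hinder antibody access. Yet endogenous AKAP9 normally occupies the same site, nothing given places the epitope there, and substantial masking should be apparent when GM130 is stained to outline the Golgi. This remains a possibility, but too weak a one to justify redesign.

I would run this as written. If AKAP9 is displaced and puncta fall while the other checks hold steady, the result would support a requirement for Golgi-bound AKAP9 in these cultured neurons. The main remaining risk is incomplete displacement making a negative result uninformative, which the plan would already reveal. I am reasonably confident that the design can answer the question.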